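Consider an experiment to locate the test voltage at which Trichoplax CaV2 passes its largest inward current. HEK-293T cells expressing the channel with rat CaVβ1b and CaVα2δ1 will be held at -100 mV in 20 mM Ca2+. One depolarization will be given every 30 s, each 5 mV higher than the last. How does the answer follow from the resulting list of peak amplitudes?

Each peak has both a test voltage and a position in the series. We can express it as P(V, k) = F(V) × S(k), where F is the current-voltage relationship and S is the relative size of the response on pulse k. Voltage and pulse number advance together, so the peaks trace out F only when S stays level.

That requirement fails when Trichoplax CaV2 in HEK-293T cells carries Ba2+. Successive peaks then shrink despite rests as long as 60 s. A 50 ms prepulse to -200 mV before each step is used to hold them steady, at less than their initial size without it.

Here the charge carrier is Ca2+ throughout, and this channel's Ca2+ currents are stable with 30 s rests at -100 mV. Thus S(k) = 1 and P(V, k) = F(V). There is also no Ba2+ recording whose protocol must be matched.

Run the ordinary steps as planned, plot each leak-subtracted peak against its test potential, and read off the voltage with the greatest inward current.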